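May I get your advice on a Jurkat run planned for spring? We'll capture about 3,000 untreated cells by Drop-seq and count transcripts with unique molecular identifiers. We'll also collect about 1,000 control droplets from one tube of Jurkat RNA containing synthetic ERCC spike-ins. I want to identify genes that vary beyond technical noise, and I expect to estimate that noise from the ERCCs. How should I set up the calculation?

Start with the Jurkat genes in your control. In some droplet controls like yours, genes show nearly Poisson noise after adjustment for totals, but ERCCs are noisier and set the bar too high. Agreement between labs is incomplete, so test both.

The essential adjustment uses N_i, the total Jurkat count in each of your n control droplets. Without it, uneven totals inflate variance. For each transcript with counts k_i, work out M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Then compare V/M for genes and ERCCs at similar mean counts, μ.

Should both hover around 1, your baseline is V = M. Should only ERCCs rise, drop them and keep that baseline. Should genes clearly rise, estimate their extra noise, φ, by fitting V/M = 1 + φμ to genes alone.

Finally, rank genes by V/M in the cells. The control misses lysis noise, so try a higher, provisional threshold of 1 + 0.01μ, or your fitted curve if greater. Shortlist the genes clearly above it.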